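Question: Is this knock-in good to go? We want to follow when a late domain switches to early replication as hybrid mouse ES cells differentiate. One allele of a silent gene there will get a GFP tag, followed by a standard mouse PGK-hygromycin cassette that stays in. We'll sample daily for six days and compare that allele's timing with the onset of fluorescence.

Best answer: Your locus will contain an active gene before day zero. When a tracking device nudges a process along, the process can seem to start sooner than it naturally does. Transcription can advance replication, probably via elongation, so your tagged allele may get a head start. You could then conclude, wrongly, that the timing switch precedes expression.

Despite its harmless reputation, mouse PGK on a short marker can advance a late ES cell domain. Human PGK doesn't detectably move that same domain, and seldom moves others, although your site still needs checking.

Swap in human PGK and verify it by sequence. Give it a short, terminated transcript that doesn't face into a long gene, or it may advance timing as well. Before differentiating, confirm that the gap between homologs in a cassette-only line matches the parental gap within replicate variation. If it doesn't, excise the marker.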